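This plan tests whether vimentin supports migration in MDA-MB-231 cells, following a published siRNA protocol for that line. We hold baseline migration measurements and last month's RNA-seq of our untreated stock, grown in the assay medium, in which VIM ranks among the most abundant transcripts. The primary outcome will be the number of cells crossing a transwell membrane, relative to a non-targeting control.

A rushed knockdown can credit a phenotype to a gene that the cells never expressed. That risk arises when a line is chosen on precedent alone, and it calls for checking controls from unrelated RNA-seq studies for values below about one part per million. Here, our own stock contains abundant VIM message under assay conditions, so that search is unnecessary. We will proceed with two independent siRNAs, confirm protein loss and compare migration with the control. We will attribute an effect to vimentin if both siRNAs agree and a resistant construct rescues it.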